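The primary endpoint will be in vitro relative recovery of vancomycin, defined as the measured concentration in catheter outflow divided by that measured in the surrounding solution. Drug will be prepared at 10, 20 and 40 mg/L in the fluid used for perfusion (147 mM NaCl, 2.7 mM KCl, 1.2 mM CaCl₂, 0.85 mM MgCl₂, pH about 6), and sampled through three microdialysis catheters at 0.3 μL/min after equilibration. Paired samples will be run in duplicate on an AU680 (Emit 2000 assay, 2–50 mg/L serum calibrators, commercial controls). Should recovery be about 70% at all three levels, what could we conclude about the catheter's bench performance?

Let's write the endpoint as outflow reading over bath reading. At 70% recovery, we have about 7, 14 and 28 mg/L on top and 10, 20 and 40 mg/L underneath, all within the calibrated range.

We should ask whether serum calibrators mislead us in a protein-free salt solution at pH 6. Emit depends on antibody binding and enzyme activity, so a matrix effect is possible, although the small sample is heavily diluted in buffered reagent. But both members of each pair are in the same fluid. If the assay reads 15% high, we multiply top and bottom by 1.15 and still get 70%. Only an offset or a change in curve shape survives the division. If we add a sizeable 2 mg/L to every reading, a true 70% becomes about 75%, 73% and 71%. A distortion large enough to change our conclusion would probably show as a trend across levels, and as bath readings well away from their prepared values.

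Then we look at volume. We collect only 18 μL an hour, so duplicates plus analyser dead volume need lengthy collections, and evaporation would concentrate the outflow selectively. To turn a true 50% into 70%, though, we would have to lose nearly 30% of the sample. With ordinary closed microvials and prompt analysis, a few percent is a more reasonable rough estimate.

So we can conclude that the catheters recover about 70% of vancomycin at 0.3 μL/min under these bench conditions, with no evident concentration dependence from 10 to 40 mg/L. That is good, consistent performance, and the serum calibration does not undermine it. The figure applies to this fluid, flow, temperature and stirring, so use in tissue would need its own calibration.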